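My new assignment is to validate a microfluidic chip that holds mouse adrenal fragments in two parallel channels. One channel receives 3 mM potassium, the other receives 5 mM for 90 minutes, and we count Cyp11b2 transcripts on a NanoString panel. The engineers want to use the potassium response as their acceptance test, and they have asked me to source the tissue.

The tissue should come from female mice, or we risk rejecting a perfectly good chip. This stimulus raises Cyp11b2 about twofold in female fragments, while healthy male fragments may not respond at all. I will use C57BL/6 females after overnight potassium-deficient feeding, which is standard for this assay though unproven as a requirement. Each mouse will supply one gland per channel, and I will look for a normalized count ratio near two. Data behind this expectation are sparse, so I will also run female glands in conventional perifusion as a benchmark.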